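Someone estimating how neural activity propagates would naturally assume that neuron count hardly matters, since multistep regression supposedly tolerates incomplete sampling. Yet calcium imaging follows fixed cells in slow frames, and then small samples give low estimates. I take from this that groups can separate on a score merely through something else that influences it.

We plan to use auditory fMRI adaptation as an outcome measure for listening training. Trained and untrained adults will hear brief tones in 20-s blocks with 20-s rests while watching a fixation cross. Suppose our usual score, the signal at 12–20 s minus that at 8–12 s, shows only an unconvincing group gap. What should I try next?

Before recruiting more people, I should recognise that both windows sit on the tails of earlier responses. When tails contribute to a score, unequal tails can create a gap or cancel one, however large the sample.

Undershoot depth is my neuron count. Each tone's undershoot subtracts from subsequent responses, so a shallower one leaves a higher plateau. If trainees adapt more but undershoot less, I could miss a training effect. The small gap could equally be all undershoot. I can discard neurons to equalise counts, but here I must match people.

I'll move the early window to 4–6 s, before much undershoot develops, retain 12–20 s, and add the post-block offset at 26–30 s. I'll compare all three with confidence intervals, then repeat the plateau comparison in offset-matched subgroups. Since training might alter both undershoot and adaptation, and matching could remove a real effect, I'll report both versions.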